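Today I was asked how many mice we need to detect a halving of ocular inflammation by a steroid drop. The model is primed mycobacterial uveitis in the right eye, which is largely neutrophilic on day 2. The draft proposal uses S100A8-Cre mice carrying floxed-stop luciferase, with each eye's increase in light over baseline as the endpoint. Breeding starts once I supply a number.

I cannot size this experiment until I know that untreated disease is visible. With S100A8-Cre, living mice may show no reliable difference between eyes despite abundant neutrophils. Halving a difference near zero would make a good steroid look useless.

I will propose LysM-Cre, accepting a general myeloid signal and counting neutrophils separately. That preference has little published support behind it, so a pilot must establish contrast in intact animals against baseline and sham injection, with cytometry confirming the timing.

The endpoint also needs replacing. The whole head can brighten severalfold between visits, which would inflate my assumed effect. I will average three exposures and calculate D = (right eye flux − left eye flux) / head fur flux within each visit.

From the pilot I need the day 2 standard deviation of D, called s, and Δ, half the gap between diseased and sham means. For 80% power at two-sided 5% significance, each arm needs roughly 16s²/Δ² mice. This powers us for halving a relative signal, which is not calibrated to cell numbers.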